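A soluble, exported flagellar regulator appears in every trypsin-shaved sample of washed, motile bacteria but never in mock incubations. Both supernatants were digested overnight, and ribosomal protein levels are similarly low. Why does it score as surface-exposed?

The scoring assumes that secretion contributes equally to both samples, but washed cells in a brief mock incubation may yield almost no detectable exported protein. A soluble regulator such as FlgM can therefore be trypsin-only without being on the surface. Your controls argue against lysis or incomplete digestion. Why trypsin has this effect is unsettled, so test these possibilities if it matters.

1. Trypsin may free cell-associated protein. Try a 0.5 M NaCl wash before shaving. Recovery in the wash supports loose binding.
2. Trypsin may damage flagella and increase export. Check whether the signal disappears with inactivated trypsin or after briefly blocking export with CCCP, monitoring lysis alongside.
3. Intact secreted protein may be lost on plastic or filters while its peptides survive. Digest the spun mock supernatant before filtering, or spike in intact protein before cell removal to measure losses.

If these are inconclusive, immunoblot pellets and supernatants, or immunostain unpermeabilized cells alongside a deletion mutant. Until then, report it as secreted, with protease-dependent recovery.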